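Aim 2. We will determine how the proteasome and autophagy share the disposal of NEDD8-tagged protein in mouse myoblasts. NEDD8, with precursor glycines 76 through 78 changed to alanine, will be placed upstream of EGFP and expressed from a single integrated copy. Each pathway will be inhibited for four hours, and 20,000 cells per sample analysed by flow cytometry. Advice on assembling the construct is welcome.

Review. This aim assumes that a fluorescent protein keeps its brightness after something is attached to it. An adjoining domain can leave most copies unlit, probably through faulty folding or chromophore formation. Abundance can then climb with little change in signal.

Non-cleavable NEDD8 does this in mammalian cells when it runs directly into EGFP. The faint remaining signal may come largely from traces of cleaved GFP. Proteasome inhibition would seem to do little and autophagy inhibition perhaps nothing, so the authors could dismiss a working pathway.

The design should specify a spacer. Eight residues can restore fluorescence with degradation still rapid, although the evidence is limited to one mouse line. To validate it in myoblasts, inhibit ubiquitin E1 with 10 µM MLN7243 for two to three hours, and split the samples between cytometry and a GFP blot in its linear range. Calculate added fluorescence per added band intensity, alongside a destabilized GFP known to be bright, and redesign if the shortfall is severalfold. Because the spaced reporter's fluorescence response is established only for E1 inhibition, any negative autophagy result must also be confirmed by blot.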